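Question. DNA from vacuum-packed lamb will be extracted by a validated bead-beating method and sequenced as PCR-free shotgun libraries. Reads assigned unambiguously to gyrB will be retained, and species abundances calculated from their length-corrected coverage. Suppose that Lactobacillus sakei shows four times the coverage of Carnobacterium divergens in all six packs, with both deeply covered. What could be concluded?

Model answer. Most of the data are thrown away before a claim is made about the whole community. That misleads when the portion retained represents some members more generously than others.

Such a bias arises in amplicon surveys with broad degenerate gyrB primers. These also copy the related gene parE, which supplies 70–95% of Carnobacterium reads but only about 30% of L. sakei reads, so the two genes must be added together.

It requires a PCR that divides each species' signal unevenly between genes, and these libraries involve no amplification. Each chromosome contributes its one gyrB copy regardless of what happens to parE. The coverage ratio can therefore be read in the ordinary way: the extracts contain roughly four L. sakei genomes for each C. divergens genome.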